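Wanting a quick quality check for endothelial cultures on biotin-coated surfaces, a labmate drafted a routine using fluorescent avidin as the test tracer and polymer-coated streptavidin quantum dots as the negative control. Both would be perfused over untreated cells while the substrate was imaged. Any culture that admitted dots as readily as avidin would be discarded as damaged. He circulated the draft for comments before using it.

This rule could throw away healthy cultures. It assumes that the bigger probe must be slower, which holds only when both use one pathway. Avidin goes between cells. These dots appear to go through them, and an undamaged monolayer can show about four times as much apparent permeability to dots as to that albumin-sized protein.

Replace the negative control with a large junctional probe, such as phycoerythrin-NeutrAvidin, which should cross more slowly than avidin. For each protein, divide the slope of captured fluorescence by the luminal fluorescence of the same segment, then multiply by the channel's volume-to-area ratio. Base acceptance on those values.

If the dots stay in the panel, map their deposits against cell outlines and nuclei. A haze over cell bodies with dark nuclei fits a transcellular route and gives no reason to condemn the junctions. It could also reflect dots lodged in cytoplasm, so see whether it survives removal of the cells. Support for the fourfold figure is limited, and other dot coatings may behave differently.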